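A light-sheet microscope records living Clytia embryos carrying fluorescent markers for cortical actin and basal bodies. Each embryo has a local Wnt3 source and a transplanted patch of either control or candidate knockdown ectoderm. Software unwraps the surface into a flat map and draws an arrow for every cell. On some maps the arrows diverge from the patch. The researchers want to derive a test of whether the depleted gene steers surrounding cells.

Return to the three-dimensional actin volumes and classify graft integration with the arrows hidden. The need for this follows from how an arrow acquires its direction.

A cell responds to the Wnt3 cue and to its neighbours. An incompletely integrated graft supplies another cue, acting as an aboral pole, and neighbours pass that orientation far into the host. The observed turning therefore depends on both knockdown and integration. Unwrapping removes the height information needed to separate them.

To isolate the knockdown, hold integration constant. Flag protrusions, radial rosettes and smooth borders encircled by elongated cells, calibrating against ungrafted epithelium in uncompressed embryos. Compare only flush, unflagged grafts with ample controls that differ solely in the knockdown. Because depletion could affect healing, report the flagged fraction per treatment and analyse that group separately.

Next, define direction in the local surface plane, with x pointing orally. The displacement from apical centroid to basal body gives θ = atan2(Δy, Δx). Count displacements below 1 µm separately as unpolarised. Since angles wrap around, calculate C = mean(cos θ) and S = mean(sin θ), giving mean direction atan2(S, C) and spread 1 − √(C² + S²). Since cells are coupled, use embryos as replicates.

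Geometry shows why these values are needed separately for the graft and its oral, lateral and aboral sides. Arrows leaving an artefactual pole point normally on its oral side, sideways on its flanks and backwards on its aboral side, continuing smoothly across the border. Strabismus or Flamingo depletion also reverses the aboral side, but spares oral and lateral neighbours. Reversal alone thus cannot separate the causes. Record distance from the Wnt3 source too, since proximity can suppress knockdown reversal.

These patterns have limited support, and strain is only an inferred cause. Check that any effect persists in flat tissue after injecting morpholino and tracer into one blastomere at roughly 16 cells.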